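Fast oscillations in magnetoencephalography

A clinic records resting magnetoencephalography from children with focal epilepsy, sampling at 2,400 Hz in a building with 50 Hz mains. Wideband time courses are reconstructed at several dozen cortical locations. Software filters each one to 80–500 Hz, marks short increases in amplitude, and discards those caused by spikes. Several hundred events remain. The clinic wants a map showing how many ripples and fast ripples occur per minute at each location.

A burst lasting only a few cycles spreads its energy over a wide range of frequencies. A strong 70 Hz burst therefore has energy above 80 Hz, which even a steep filter passes, and as a true oscillation it survives spike rejection. Measuring the filtered trace, or searching only above 80 Hz, would make it a ripple, with or without background normalization. Measure each event on the unfiltered signal and search beyond the detection band.

1. Cut one second of wideband signal centered on the event. Use the filtered copy only to obtain the Hilbert envelope for timing.

2. Compute a Stockwell transform, a sliding Fourier transform with a Gaussian window of standard deviation 1/f seconds at frequency f. Take the power spectrum at the envelope maximum.

3. Find the high-frequency peak between 60 and 500 Hz. Look higher too, since peaks above 500 Hz suggest sharp artifacts.

4. Locate the minimum between 40 Hz and the peak, then the nearest local maximum below that trough. Throughout the envelope's half-maximum width, require trough power below 0.8 times peak power, and peak power above 0.5 times the lower maximum. These thresholds rest on little evidence, so calibrate them on visually reviewed events using your own power scale.

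5. Report separate rates for gamma (below 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz). Check for second peaks, because a fast ripple can accompany a ripple.

6. Plot each child's peak frequencies. If they pile up or stop abruptly at 60 Hz, lower both search floors as line noise permits. Check borderline events against raw cycle spacing.

In intracranial recordings, roughly a fifth of detections can peak below 80 Hz, but measure the fraction for this instrument. Keep the gamma map, since those events may still mark epileptic tissue.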